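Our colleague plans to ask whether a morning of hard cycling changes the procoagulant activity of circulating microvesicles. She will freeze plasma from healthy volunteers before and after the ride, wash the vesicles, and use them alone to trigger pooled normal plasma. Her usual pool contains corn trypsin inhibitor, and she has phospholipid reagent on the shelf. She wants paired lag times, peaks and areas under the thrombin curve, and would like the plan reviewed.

Most people would first drop the corn trypsin inhibitor. That is necessary but insufficient, because the pool's tissue factor pathway inhibitor (TFPI) still damps healthy-donor vesicles. Most curves won't finish, and long lags will repeat poorly.

She should make a pool without corn trypsin inhibitor and also pretreat it with inhibitory anti-TFPI antibody. For one against the C-terminus, 100 µg/mL for 15 minutes at 37°C works. The phospholipid should stay on the shelf, since it shrinks group differences. Approve the revised plan when her weakest sample finishes beside a flat, antibody-treated, vesicle-free blank.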